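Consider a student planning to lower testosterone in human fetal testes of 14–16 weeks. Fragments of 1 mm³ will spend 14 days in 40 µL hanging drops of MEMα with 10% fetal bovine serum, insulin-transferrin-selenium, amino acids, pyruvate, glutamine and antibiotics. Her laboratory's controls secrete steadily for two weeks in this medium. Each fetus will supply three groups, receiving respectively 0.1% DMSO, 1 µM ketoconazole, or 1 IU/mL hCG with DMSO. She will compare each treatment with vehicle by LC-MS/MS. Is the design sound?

The hCG in this design is confined to a group of its own. That matters because adding it to every group can leave ketoconazole with no clear effect on testosterone in human fetal testis explants, although the evidence is thin and laboratories report differing results. Here, neither side of the ketoconazole comparison receives hCG, so the concern does not apply. Nor do her controls need the hormone to keep secreting. Ketoconazole lowers testosterone in serum-containing medium without it, including at these ages, and the ordinary procedure is appropriate.

1. Distribute replicate fragments from each fetus among all three groups, keeping DMSO at 0.1% throughout. Output varies between fetuses, so each must provide its own reference.

2. Collect and replace the medium every 48 hours. Freeze the collections and pool them by fragment over the 14 days.

3. Measure testosterone in each pool, making sure that control values lie comfortably above the quantification limit.

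4. Average the replicates within each fetus and group. Divide the ketoconazole mean by the vehicle mean, subtract the result from one, and multiply by 100 to obtain percentage suppression.

5. Divide the hCG mean by the vehicle mean. This ratio shows how well the tissue responds to stimulation and plays no part in the suppression estimate.

6. Summarize across fetuses, counting each as one biological replicate. Confirm that testosterone fell in these cultures before interpreting any other outcome.

A decrease of roughly a third is a reasonable expectation in second-trimester tissue. Much of the androgen therefore remains, and an unchanged downstream marker may reflect the modest depth of suppression.

The design is sound, and the student should proceed with her three groups as planned.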